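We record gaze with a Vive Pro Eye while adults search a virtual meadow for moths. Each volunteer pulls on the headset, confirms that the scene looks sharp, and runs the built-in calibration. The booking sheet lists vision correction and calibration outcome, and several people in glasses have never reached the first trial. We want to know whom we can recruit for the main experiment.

Fold the rubber light-blocking flaps at the bottom of the headset down, away from its lenses, as you ease it over the glasses. This step follows from how a gaze sample is made.

The tracker estimates gaze from camera images of an eye lit by infrared illuminators around the headset lens. Glasses frames tend to push the flaps over those illuminators. A poorly lit eye gives poor images, so calibration fails. The picture reaches the wearer through the lens itself and can still look perfect. Your sheet therefore mixes people who cannot be tracked with people who were badly fitted.

Fog degrades the same camera images, so warm the headset until its lenses and the glasses stay clear when worn. Check that the flaps stayed down, then calibrate with the glasses on. After a failure, remove the headset, inspect it, and refit before excluding anyone.

Most wearers should then calibrate, though their gaze will remain less accurate and precise. These fixes rest on informal observation, so invite your failed volunteers back to see how many you recover.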